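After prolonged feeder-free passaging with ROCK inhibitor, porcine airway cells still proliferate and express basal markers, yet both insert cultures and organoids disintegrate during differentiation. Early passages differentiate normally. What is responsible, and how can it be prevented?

If you use a standard incubator, the likeliest cause is prolonged expansion at ambient oxygen. Basal cells may be suited to less, and growth and basal markers can persist after the ability to build an epithelium has gone. Failure in both formats, with normal early passages, points to the cells themselves. The mechanism is unknown, but could involve epigenetic drift, a partial mesenchymal or squamous shift, or an abnormal karyotype.

Expand at 2% O₂ from isolation in serum-containing cFAD with 10 µM Y-27632. Then differentiate at ambient oxygen, keeping the Y-27632, since late monolayers tend to develop gaps without it. The best oxygen level is uncertain, so run an ambient control and follow inserts for three weeks.

Bank plenty of vials at passages 1 to 3, track population doublings, and initially work below about passage 5 or 6, as differentiation still declines at low oxygen. Split at 70 to 80% confluence on collagen, and establish each animal's limit by testing TEER and ciliation every few passages.

If that is not enough, try adding 1 µM A83-01, with or without 1 µM DMH-1, during expansion only, or use irradiated 3T3-J2 feeders. Both can extend the useful window, although neither does so indefinitely.

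Existing late cells are unlikely to be rescued by low oxygen or Y-27632 during differentiation. To test them, seed densely, airlift only once a tight barrier forms, and compare with and without Y-27632 alongside early cells. Exclude mycoplasma too, and if they still disintegrate, return to early stocks or a fresh isolation.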